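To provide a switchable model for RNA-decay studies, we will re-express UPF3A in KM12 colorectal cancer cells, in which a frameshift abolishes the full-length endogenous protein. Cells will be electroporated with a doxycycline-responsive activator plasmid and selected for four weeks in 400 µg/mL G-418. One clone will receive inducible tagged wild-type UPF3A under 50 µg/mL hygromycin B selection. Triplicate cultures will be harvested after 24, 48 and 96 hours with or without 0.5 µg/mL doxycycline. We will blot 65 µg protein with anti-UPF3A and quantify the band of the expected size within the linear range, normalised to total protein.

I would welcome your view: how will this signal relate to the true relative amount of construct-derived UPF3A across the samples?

The band will report the construct as long as nothing else contributes appreciably at that position. Could doxycycline itself generate such a signal? It would have to raise either endogenous full-length UPF3A or a cross-reacting protein of the same size. The frameshift closes the first route, since extra transcription of the mutant gene would not restore its reading frame. The second would require a low dose of 0.5 µg/mL to induce an unrelated protein that both binds the antibody and comigrates with tagged UPF3A, which is a remote coincidence. Quantification within the linear range keeps intensity proportional to amount, and total-protein normalisation corrects loading without depending on a housekeeping protein staying constant for 96 hours.

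The normalised signal should therefore be approximately proportional to the true amount of construct-derived UPF3A across treatments and times, within ordinary blotting error. A faint band without doxycycline would indicate leaky expression from the construct, and a band twice as strong in one sample as in another means about twice as much UPF3A per unit of protein.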